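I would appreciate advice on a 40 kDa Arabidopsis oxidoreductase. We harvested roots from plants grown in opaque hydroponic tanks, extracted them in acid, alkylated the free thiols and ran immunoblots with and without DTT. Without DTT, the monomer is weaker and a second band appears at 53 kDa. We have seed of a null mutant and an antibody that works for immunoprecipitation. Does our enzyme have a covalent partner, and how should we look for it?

Most people would treat this as a candidate disulfide-linked complex and try immunoprecipitation, and that is right here. A band of this size calls for suspicion in green tissue, where the abundant Rubisco large subunit can give extra nonspecific signal without reductant. Your roots grew in darkness and contain essentially no Rubisco. The weakened monomer also supports a complex. Immunoprecipitate from alkylated root extract without reductant, with the null mutant as your routine negative control. Excise the 53 kDa region from both samples and identify the proteins by mass spectrometry.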